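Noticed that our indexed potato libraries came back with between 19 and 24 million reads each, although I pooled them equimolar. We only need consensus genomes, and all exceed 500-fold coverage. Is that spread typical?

Yes, that is typical, and in fact it is a very even pool. Your libraries sit within about 12% of the midpoint, and differences of up to twofold are common after equimolar pooling. Small errors in quantification and pipetting, along with differences in fragment size and clustering efficiency, easily account for it.

The spread will not affect your consensus genomes. Around 30 to 50-fold coverage is generally ample, so at over 500-fold there is no reason to resequence, rebalance the pool or downsample to equal read counts.

Go ahead and call the consensus sequences. Reasonable settings are a minimum base quality of 20, a majority base call, and masking with N wherever depth falls below 10 to 20 reads. If your 500-fold figure is an average, glance at the depth along each genome as you go, since the ends often have thinner coverage. You can pool the same way next time, and if cost matters, you probably have room for several times as many similar samples per run.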